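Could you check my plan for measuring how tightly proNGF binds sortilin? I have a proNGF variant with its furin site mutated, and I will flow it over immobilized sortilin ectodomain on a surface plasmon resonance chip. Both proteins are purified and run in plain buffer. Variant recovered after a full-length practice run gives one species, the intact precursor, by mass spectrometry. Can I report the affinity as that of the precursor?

The usual approach treats a site mutant as pure precursor, which fails when a host's proteases cut it elsewhere. GDF15 R193A, for example, resists processing in SW480 cells but yields mature-sized protein in Caco-2, possibly through a second motif. Work in cells therefore calls for a backup-site scan and validation in each line.

Your assay contains no cells, and the protein is still intact after a run. Go ahead with a concentration series, subtract the reference channel and buffer blanks, fit the curves, and report the affinity for the precursor variant.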